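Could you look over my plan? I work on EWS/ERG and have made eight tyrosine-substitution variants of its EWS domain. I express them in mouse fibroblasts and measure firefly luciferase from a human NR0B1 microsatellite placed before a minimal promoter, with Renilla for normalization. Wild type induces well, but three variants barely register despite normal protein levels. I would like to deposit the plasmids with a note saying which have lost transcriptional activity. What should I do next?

Most people would repeat the assay, perhaps with longer repeats. That still leaves out the surrounding promoter. An EWS-domain mutant of EWS/FLI can be nearly silent on isolated repeats, yet match wild type on the native promoter and partly activate endogenous targets. The evidence is thin, and whether EWS/ERG behaves this way needs checking.

Clone about 1.6 kb of the human NR0B1 promoter, with the same repeat allele and its transcription start site, into a promoterless firefly vector. Confirm that wild type induces it in your fibroblasts. Run all eight variants on both reporters beside wild type, empty vector and an EWS-domain deletion, at comparable expression. Include repeat-free versions to test repeat dependence.

For each reporter separately, calculate (F_variant − 1)/(F_wild-type − 1), where F is firefly/Renilla relative to empty vector. Label a variant "inactive in these assays" only if it falls within the deletion's replicate range on both. Label those working on just one "context-dependent." Before claiming more, measure many endogenous targets after depletion and rescue in EWS/ERG-positive sarcoma cells.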